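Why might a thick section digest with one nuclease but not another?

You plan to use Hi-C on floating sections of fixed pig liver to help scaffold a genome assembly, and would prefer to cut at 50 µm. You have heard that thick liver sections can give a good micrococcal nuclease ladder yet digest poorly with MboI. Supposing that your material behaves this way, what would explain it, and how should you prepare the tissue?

The two digests are not equivalent tests, since the enzymes differ in size, cutting specificity and how success is scored. In fixed mouse liver, MboI works poorly above about 10 µm while micrococcal nuclease still works at 50 µm, but the cause is unsettled. The larger restriction enzyme may diffuse poorly through fixed tissue. Alternatively, SDS may not open thick sections enough, or there may be too little enzyme for their chromatin.

Pig liver might have a different cutoff, so check with MboI. Fix a block in 1% paraformaldehyde for 4 h at 17°C, quench with glycine, and take equal tissue amounts at 10, 20 and 50 µm. After lysis, apply 1.2% SDS for an hour at 65°C, then 1% Triton X-100 for 15 min at 37°C. Digest overnight at 37°C and compare de-crosslinked DNA with undigested controls on a gel.

Use 8–10 µm for the assembly unless thicker sections both match the 10 µm digestion and ligate successfully.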